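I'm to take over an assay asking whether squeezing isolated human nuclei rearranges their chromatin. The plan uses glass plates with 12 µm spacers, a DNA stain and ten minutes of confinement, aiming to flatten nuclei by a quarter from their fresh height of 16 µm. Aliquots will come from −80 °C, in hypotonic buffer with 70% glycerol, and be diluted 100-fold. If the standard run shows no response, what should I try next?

Before lengthening the squeeze, I should ask how I know its strength. The dose is calculated from a starting dimension, and that dimension predates storage. Removing a storage medium doesn't prove that its effects have gone, and any lasting change in size would silently change the dose.

For me the dose is height minus gap. If my thawed nuclei stand at two-thirds of 16 µm, or about 10.7 µm, the upper plate will miss most of them. I'd report that chromatin ignores compression without having compressed it.

That is a real possibility, because nuclei stored like these can remain a third lower and a quarter narrower after their buffer is restored. The reason isn't known, and the numbers may differ for our line. So my next experiment would be to split one preparation and measure at least 20 fresh and 20 thawed nuclei, adhered to glass in assay buffer. I'll get heights from calibrated stacks, since width alone would understate the loss, and repeat at the assay's actual delay to look for recovery. Then I'll choose spacers at three-quarters of the thawed height, about 8 µm if the estimate holds, and calculate each nucleus's compression from its own starting height.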